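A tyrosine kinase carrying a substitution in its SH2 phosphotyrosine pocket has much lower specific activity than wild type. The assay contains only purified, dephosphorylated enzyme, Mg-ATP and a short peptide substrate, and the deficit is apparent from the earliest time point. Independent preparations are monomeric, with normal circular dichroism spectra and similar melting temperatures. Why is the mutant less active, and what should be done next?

Most likely, the substitution disturbs an activating interaction between the SH2 and kinase domains. In kinases such as Csk and Fes, the SH2 domain helps hold the catalytic domain in its active conformation, and a pocket change may reach that interface without altering circular dichroism or melting temperature. Lost phosphotyrosine binding is a poor explanation, because the assay starts with no phosphorylated ligand.

First exclude rapid autophosphorylation, which could activate wild type or create an SH2 ligand before the first measurement. Blot both enzymes for phosphotyrosine at zero and early times, and compare rates with and without ATP preincubation. Also titrate active sites with a tight-binding inhibitor, since folded protein is not necessarily all active.

Next, compare ligand-free ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and mutant SH2 domains under identical conditions. Use backbone assignments to map shifted or missing peaks onto an active-state structure or model. Changes reaching the kinase-facing surface support this explanation without proving it, since shifts also reflect nearby charge changes.

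Also make two different pocket substitutions and measure both phosphopeptide binding and activity. A mutant that loses binding but retains activity shows that the original defect is specific to that substitution. Then compare the isolated kinase domain. If it resembles the slow mutant, loss of SH2 support is likely, whereas activity like wild type suggests that the mutant domain is inhibitory. ATP and peptide titrations will show whether turnover or Km has changed.

Until binding and catalysis are separated, cellular phenotypes of this mutant cannot be attributed to failed docking.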